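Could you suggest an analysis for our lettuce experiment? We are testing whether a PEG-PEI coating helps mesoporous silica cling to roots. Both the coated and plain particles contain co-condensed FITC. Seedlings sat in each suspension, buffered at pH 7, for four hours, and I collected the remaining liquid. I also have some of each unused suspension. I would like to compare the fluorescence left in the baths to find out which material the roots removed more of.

A darker bath need not mean more binding. Despite its positive charge, PEG-PEI can dim these particles roughly 5- to 20-fold. That range is thinly supported, so measure (coated − blank)/(plain − blank) at equal silica concentration.

Make standards from each unused suspension in particle-free root bath liquid. Bring samples, standards and blanks to 1 M NaOH, rock overnight to dissolve the silica, and read at 490 nm excitation and 520 nm emission. Calculate (signal − blank)/slope with each formulation's own slope, then compare depletion, remembering that leaked dye also counts.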